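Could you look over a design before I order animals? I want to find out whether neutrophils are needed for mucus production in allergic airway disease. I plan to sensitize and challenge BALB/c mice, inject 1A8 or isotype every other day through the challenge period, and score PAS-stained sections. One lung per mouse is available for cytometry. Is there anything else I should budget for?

Budget for eosinophil counts and possibly two more groups. Allergic lung eosinophils can be Ly6G-positive, so 1A8 may take them out along with your intended target. How many are positive depends on the model.

1. Check their Ly6G in challenged isotype mice, with a fluorescence-minus-one tube to resolve weak staining. Naive lungs may mislead you.

2. Obtain absolute eosinophil, neutrophil and CD4 T cell numbers without gating on Ly6G, which the injections will mask. Take eosinophils as high-side-scatter, CD11b-positive, Siglec-F-positive, CD11c-low events, and verify both granulocytes on cytospins.

3. Express each percent loss as 100 × (1 − treated count / isotype count).

4. If eosinophils decrease, add anti-CCR3 and its isotype. Confirm that neutrophils survive and that eosinophils fall at least as far as with 1A8.

Reduced mucus after 1A8 points to neutrophils if eosinophils were spared or anti-CCR3 leaves mucus alone. If both antibodies reduce it, try 1A8 in mice without eosinophils before claiming a neutrophil role. If neither does, turn to CD4 T cells and IL-13.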